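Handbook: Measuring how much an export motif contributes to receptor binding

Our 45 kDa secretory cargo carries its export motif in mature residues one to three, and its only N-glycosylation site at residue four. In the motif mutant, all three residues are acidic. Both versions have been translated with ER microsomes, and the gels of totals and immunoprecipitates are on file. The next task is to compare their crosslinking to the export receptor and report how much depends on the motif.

Establish glycosylation first, because a direct comparison may test two changes at once. Wild type can be glycosylated right beside a working motif, whereas acidic residues there can prevent glycosylation despite normal cleavage and an intact sequon.

1. Change the acceptor asparagine to glutamine in both constructs to obtain glycan-free standards. Also make a cleavage-blocked glutamine construct to locate uncleaved protein.
2. Compare samples with and without proteinase K. Read protected bands, since untranslocated precursor can mimic glycoprotein.
3. Run everything together until the 26 kDa marker leaves the gel, because one glycan adds only 2–3 kDa. A mutant level with both cleavable standards, below wild type, is cleaved but unglycosylated.
4. Confirm with Endo H, which should lower wild type and leave an unglycosylated mutant unmoved. Evidence for this loss is narrow and results vary among labs and mutants, so test each construct.
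5. If the glycan is missing, confirm that the intact-motif glutamine construct still binds and is secreted. Then compare the two motifs in the glutamine background. This matters most, because removing a nearby glycosylation site can itself strengthen crosslinking.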